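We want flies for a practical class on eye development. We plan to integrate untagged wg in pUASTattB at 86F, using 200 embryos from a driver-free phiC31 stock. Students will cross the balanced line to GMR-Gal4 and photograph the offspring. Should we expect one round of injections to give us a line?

You're treating an uninduced system as inactive, yet disabled things often keep enough function to matter. An enzyme missing one anchor for its iron-sulfur cluster can still work after chemical rebuilding, probably because excess ingredients fill the damaged site. Your hsp70 promoter also retains some function, and development responds to very little Wg, so you may get fewer adults than you expect.

Untagged Wg in this vector can kill injected animals without Gal4, probably through leak, as can Wnt2, Wnt4, Wnt6 and Wnt10. Some labs do obtain working Wg lines, and the odds are unknown. Order a gypsy-insulated backbone now, since extra embryos, dilution and cooling may not overcome toxicity. Then check larval and pupal survival against a harmless control.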